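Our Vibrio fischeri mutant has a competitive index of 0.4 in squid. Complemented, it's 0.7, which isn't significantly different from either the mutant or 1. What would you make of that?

I'd call it inconclusive. The estimate moved the right way, but your data can't distinguish no rescue from full rescue, so you can't claim partial complementation yet.

Noise is the likeliest explanation, because so few cells found each light organ that ratios vary widely between squid. Analyze log competitive indices, corrected for input, and report the difference between complement and mutant with its confidence interval. Plot individual animals too, since a few colonized by only one strain can drag the mean.

Then run a fresh experiment sized from your variance. With a standard deviation of 0.4 log10 units, distinguishing 0.4 from 0.7 at 80% power takes about 45 squid per group, ideally spread over three clutches. Compete mutant, complement and parent against the same marked wild type, with matching empty vectors. The parent is your real benchmark, since it may also score below 1.

If the complement still falls short, suspect plasmid burden or gene dosage first, then plasmid loss, which patching recovered colonies will reveal. A single copy with its native promoter at the Tn7 site addresses all three. If that's what you already have, consider polarity or a secondary mutation, and supply the downstream genes or rebuild the deletion, respectively.

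With squid in short supply, I'd make the single-copy strain before using more animals.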